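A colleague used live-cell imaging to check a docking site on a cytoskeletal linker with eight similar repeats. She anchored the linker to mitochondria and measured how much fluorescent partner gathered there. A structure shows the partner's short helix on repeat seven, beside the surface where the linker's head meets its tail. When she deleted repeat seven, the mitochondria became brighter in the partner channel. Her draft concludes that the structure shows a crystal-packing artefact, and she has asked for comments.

The conclusion does not follow, because it assumes that the remaining repeats are equally accessible in both constructs. Like recovery on beads, recruitment below saturation roughly follows the sum of f/Kd over all sites, where f is the accessible fraction and Kd is the dissociation constant. A closed wild-type linker may recruit very little. Removing a real site can raise the total if it uncovers others.

Start by mapping the deletion onto the head-to-tail contact. Their proximity is the most important fact here. With a mostly closed linker and other plausible sites, brighter mitochondria are the outcome to favour, even for a destabilising point mutant. A unique site would give a loss, and an already open linker would give the same signal or less.

Next, mutate the partner, changing the helix's most buried hydrophobic residues to alanine. Recruitment should fall to background with both linkers. If the gain survives, it cannot be assigned to this motif.

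Then run AlphaFold Multimer on the helix with each repeat, rejoining any interrupted domain according to its structure. Look for low interchain predicted aligned error and consistent placement across the five top models. Use the ranking only if it distinguishes a known binder from a known non-binder.

Anchor short fragments to mitochondria, including repeat seven, the candidates and a predicted negative. These escape the full-length fold. A fragment with several repeats identifies only a region, and one that dimerises might bring in endogenous linker.

Repeat the full-length comparison in at least three independent experiments, normalising partner fluorescence to anchored linker. Include the anchor alone, since dividing by a wild-type value near background gives erratic fold changes.

If separate fragments recruit the partner, the draft should report additional sites and retain the structure. Opening is plausible but has little direct support, so she should test an independent activating mutation with and without the deletion before claiming it.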